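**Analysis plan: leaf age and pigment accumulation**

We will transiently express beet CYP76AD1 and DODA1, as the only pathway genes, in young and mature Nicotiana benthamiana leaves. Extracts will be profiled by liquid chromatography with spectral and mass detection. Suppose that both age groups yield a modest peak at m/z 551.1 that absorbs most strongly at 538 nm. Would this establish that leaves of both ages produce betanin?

It would not. Without an added glucosyltransferase, these leaves make a little betacyanin, chiefly gomphrenin I, which shares both values with its isomer betanin. We will therefore compare retention times with standards of both compounds (RP18, 0.6 ml/min, 2–22% acetonitrile in 0.1% formic acid over 20 minutes). Control leaves will also express the 5-O-glucosyltransferase Db5GT to produce betanin. An apparent betanin match in the two-gene samples will be accepted only if the standards separate. A peak that elutes with gomphrenin I, apart from betanin, will be reported as gomphrenin I.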